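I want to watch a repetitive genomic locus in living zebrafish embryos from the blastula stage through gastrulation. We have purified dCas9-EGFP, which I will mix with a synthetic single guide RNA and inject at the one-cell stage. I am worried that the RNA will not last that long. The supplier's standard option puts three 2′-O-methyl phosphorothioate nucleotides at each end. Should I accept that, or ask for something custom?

Accept the standard option. The choice of end becomes a concern in dCas13 RNA imaging, where one end of the guide is a direct repeat that the protein must recognize, and a dye there can abolish labeling. For those guides, you would modify only the free spacer end, which is 5′ for PspCas13b and 3′ for RfxCas13d. Your protein is dCas9, whose single guides routinely tolerate this protection at both termini. Order three modified nucleotides at each end, assemble the complex, and inject it alongside a non-targeting control.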